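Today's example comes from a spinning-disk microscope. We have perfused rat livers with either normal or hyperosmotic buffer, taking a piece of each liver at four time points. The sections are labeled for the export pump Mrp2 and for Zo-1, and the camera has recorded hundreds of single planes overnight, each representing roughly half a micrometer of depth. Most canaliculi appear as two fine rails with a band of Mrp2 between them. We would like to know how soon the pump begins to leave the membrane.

Your instinct will be to measure between the rails. But ask what lies there. In one plane it is a tuft of microvilli, and in another it is open lumen. Darkness could mean lost pump or simply no membrane, and a spinning disk faces that ambiguity just as a point scanner does.

So measure on the rails. When both are equally bright, you know that membrane lies in focus. Draw 8 µm profiles squarely across straight canaliculi, and choose them by Zo-1 alone, with peak heights within 15% and a valley below 20% of the lower peak.

Now add up Mrp2 from both sides. A 0.5 µm window on each peak gives M, the next 0.5 µm outward gives N, and a 1 µm window deeper in the cell gives F. Leave the middle out. Plot M/(N + F) against time for each liver, and look for a fall relative to controls.

The microvillus explanation is plausible but untested, so confirm on your instrument that a known retrieval stimulus lowers this ratio.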